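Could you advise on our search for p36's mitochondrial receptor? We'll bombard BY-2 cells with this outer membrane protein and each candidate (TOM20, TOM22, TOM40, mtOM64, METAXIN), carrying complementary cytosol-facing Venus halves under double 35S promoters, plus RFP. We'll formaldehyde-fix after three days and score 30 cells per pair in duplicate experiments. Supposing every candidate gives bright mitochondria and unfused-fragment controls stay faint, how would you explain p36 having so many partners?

Let's start with what split Venus was built on: soluble proteins diffusing through a large volume, where the halves seldom meet unless their partners bind. It relies on chance encounters being rare, because reassembled Venus is effectively permanent.

Do our proteins meet that condition? We have anchored both halves in one membrane, facing the same way, which raises their local concentration enormously. We then overexpress them and let accidental pairings accumulate for three days. That can easily give bright mitochondria without any binding. Our unfused fragments are diluted in the cytosol, so their faintness doesn't measure this background.

Could we instead be seeing p36 dock at one TOM complex, close to all its subunits? That might explain TOM20, TOM22 and TOM40, but mtOM64 and METAXIN are not stable core subunits, and overexpressed candidates probably far outnumber assembled complexes. Crowding explains all five more simply.

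So we would most likely be seeing proteins that share a membrane, with no receptor identified or excluded. Let's first pair p36 with an unrelated outer membrane protein, or a bare mitochondrial tail anchor, carrying the complementary half toward the cytosol at matched expression. We should expect that to glow too. We can then use weaker promoters, image within roughly 8 to 24 hours, and compare Venus/RFP ratios against that control. Any candidate that stands out needs co-immunoprecipitation, followed by a test of whether depleting or blocking it reduces p36 insertion into mitochondria, since p36 may need no receptor at all.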